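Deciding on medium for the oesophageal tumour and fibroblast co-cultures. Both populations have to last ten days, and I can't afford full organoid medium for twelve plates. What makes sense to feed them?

I'd use Advanced DMEM/F12 with glutamine, HEPES, 2% FBS, 1x B27 and 10 ng/mL EGF, changing half every two to three days. The low serum limits fibroblast overgrowth, but may not sustain cancer-associated fibroblasts. Leave out A83-01, which blocks TGF-beta signalling and alters fibroblast behaviour, and use 10 µM Y-27632 only for the first two days after dissociation.

For established tumour lines, ordinary DMEM/F12 with 2 to 5% FBS is usually enough. Patient-derived adenocarcinoma organoids may still need Wnt and R-spondin, which are cheapest as conditioned media.

Before committing twelve plates, run a few wells of each population alone and together for ten days, against full medium. If the tumour cells struggle, mix in 25 to 50% organoid medium made without A83-01. If the fibroblasts dwindle, try more serum, or test a head and neck recipe: fibroblast-conditioned DMEM/F12 with 10% FBS, mixed 1:1 with complete Endothelial Cell Growth Medium 2.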